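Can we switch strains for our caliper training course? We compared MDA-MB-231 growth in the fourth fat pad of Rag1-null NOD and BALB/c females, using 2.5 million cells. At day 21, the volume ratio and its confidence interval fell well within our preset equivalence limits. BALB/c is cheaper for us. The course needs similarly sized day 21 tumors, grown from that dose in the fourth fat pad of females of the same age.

Yes, go ahead with BALB/c. Equal growth becomes misleading when it is extended to another implantation site or to host effects in general. Strain differences can show only under the skin, and a stromal gene's effect only in the fat pad, so those broader claims need both sites. Your course uses the very site, dose and day you tested, and tumor size is all it requires. The ordinary reading of your equivalence interval therefore holds, and a flank group would not inform this choice. Record those conditions in the protocol and order the mice.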